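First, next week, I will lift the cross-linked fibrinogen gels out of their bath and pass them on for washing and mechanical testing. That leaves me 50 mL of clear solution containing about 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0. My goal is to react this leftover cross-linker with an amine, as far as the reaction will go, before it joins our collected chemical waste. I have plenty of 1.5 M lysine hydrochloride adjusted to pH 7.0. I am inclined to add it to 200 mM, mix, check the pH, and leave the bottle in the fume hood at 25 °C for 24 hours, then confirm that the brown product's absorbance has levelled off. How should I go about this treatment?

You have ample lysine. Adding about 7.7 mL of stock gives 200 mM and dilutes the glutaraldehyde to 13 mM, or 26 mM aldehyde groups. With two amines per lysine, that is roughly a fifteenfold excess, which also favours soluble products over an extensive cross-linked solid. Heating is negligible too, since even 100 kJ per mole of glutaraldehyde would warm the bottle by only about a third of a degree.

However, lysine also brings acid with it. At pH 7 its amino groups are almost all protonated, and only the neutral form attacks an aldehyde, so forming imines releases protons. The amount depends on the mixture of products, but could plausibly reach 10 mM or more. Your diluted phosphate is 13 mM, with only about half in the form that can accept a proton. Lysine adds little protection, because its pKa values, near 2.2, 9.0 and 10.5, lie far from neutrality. You may consequently see the pH ease downwards, which would reduce the reaction rate. How much does rate matter here? Your gels leave the bath beforehand, so there is no specimen whose stiffness depends on a prompt stop. You need only a finished reaction by the following day, and the fifteenfold excess keeps replenishing the neutral amine as it is used.

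The actual time required is something we have to take from the few measurements available, since pKa values alone will not yield it. With about 15 mM glutaraldehyde in weak phosphate starting at pH 7, a day at 25 °C is normally enough for colour formation to finish at your dose. Half as much lysine would also serve, but you have plenty.

Go ahead with about 7.7 mL of stock, mix, check the pH and leave the bottle in the hood for 24 hours. Confirm the plateau with two readings an hour or so apart, and name glutaraldehyde on the waste label, because colour does not measure residual aldehyde directly. I am reasonably sure that nothing further is needed.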